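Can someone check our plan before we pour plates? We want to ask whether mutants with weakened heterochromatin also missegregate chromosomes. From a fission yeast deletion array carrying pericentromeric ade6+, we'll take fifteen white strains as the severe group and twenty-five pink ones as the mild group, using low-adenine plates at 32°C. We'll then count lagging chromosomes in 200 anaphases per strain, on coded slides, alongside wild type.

Best answer: Observer bias is what most people would query, but coding the slides takes care of it.

I would hold off because your groups are defined by a surrogate, with fixed places for its intermediate values. If other processes can shift a surrogate slightly, the intermediate group fills with members that lack the property under study. Any real association is then diluted, however carefully the outcome is measured.

Your mild group is the vulnerable one. Many deletions probably make colonies pink without weakening silencing, although that mechanism hasn't been demonstrated. If those strains segregate normally, you could wrongly decide that only severe loss of heterochromatin matters.

Your whites are a reasonable choice, since colour and growth identify strong defects about equally well. For intermediates, however, growth without adenine gives roughly four times the share of known silencing genes. The evidence is not extensive, so check that known mild mutants turn up in your own list.

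Pin the array in quadruplicate on PMG containing all required supplements except adenine. Include clr4Δ, sir2Δ and wild type, and score at about five days, adjusting until sir2Δ is clearly ahead of wild type. Use four grades: strong, intermediate, just above wild type, and wild type. Let the first two supply your severe and mild candidates, however many there are and whatever their colour. Verify the deletions by PCR and look for at least doubled native centromeric transcripts before making slides. If the mild group falls short of twenty-five, don't top it up with pinks.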